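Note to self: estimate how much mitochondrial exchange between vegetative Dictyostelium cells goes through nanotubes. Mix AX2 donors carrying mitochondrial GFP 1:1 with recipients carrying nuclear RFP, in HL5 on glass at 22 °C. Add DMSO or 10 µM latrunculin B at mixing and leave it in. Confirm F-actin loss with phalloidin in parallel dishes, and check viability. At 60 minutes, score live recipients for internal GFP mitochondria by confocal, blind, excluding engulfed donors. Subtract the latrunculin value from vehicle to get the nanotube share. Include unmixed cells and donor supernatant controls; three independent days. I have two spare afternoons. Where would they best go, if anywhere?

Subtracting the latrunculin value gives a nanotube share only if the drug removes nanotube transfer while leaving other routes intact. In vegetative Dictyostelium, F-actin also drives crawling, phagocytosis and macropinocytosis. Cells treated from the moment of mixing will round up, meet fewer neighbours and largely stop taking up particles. That limits how specific the difference can be, but the first condition is more basic. Does the drug remove the tubes at all? Phalloidin reports on F-actin, and a membrane connection with some other support could outlast it. Nothing in the plan looks at the connections, and argument cannot say how they respond in this organism.

The experimental evidence is thin, but it is that 10 µM latrunculin B can greatly increase Dictyostelium nanotubes, and that these can contain mitochondria. Subtracting that arm could understate transfer or give a negative value. Also as a matter of observation, 50 µM cytochalasin D can leave no detectable tubes.

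Both afternoons should go to counting tubes in vehicle, 10 µM latrunculin B, 50 µM cytochalasin D and the two drugs together, with DMSO matched. Live z-stacks with a membrane stain, taken 20 to 60 minutes after addition, should cover about 1,000 cells per arm. If tubes are visible in latrunculin and absent from both cytochalasin arms, cytochalasin becomes the control, with the difference reported as cytochalasin-sensitive transfer. No arm that retains tubes should be subtracted.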